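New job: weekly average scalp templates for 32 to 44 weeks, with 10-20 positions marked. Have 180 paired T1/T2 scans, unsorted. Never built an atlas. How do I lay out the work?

Work in four stages: sort the scans, extract the scalps, average by week, then mark positions. Take one well-populated week all the way through first.

Begin with a spreadsheet of subject, postmenstrual age at scan, circumference, image quality and scalp coverage. Convert with dcm2niix, confirm the pairings, and exclude cropped or badly distorted heads. You have about 14 scans per week before exclusions, probably fewer at the young end. Where a week has under ten, borrow from its neighbours using Gaussian age weights with a standard deviation of about one week.

Next, rigidly align each T1 to its T2, apply N4 bias correction, and make a whole-head mask by Otsu thresholding the T1 and filling holes in all three planes. Inspect each for padding and ear protectors. If you try FSL Betsurf instead, start with T1 alone, since adding T2 can worsen local outer scalp errors at these ages. This may vary with your scans, so check your method against a few hand tracings.

Build the averages with antsMultivariateTemplateConstruction2.sh in ANTs, using both contrasts, SyN registration and about four iterations. Don't skull-strip or scale to a common size. Average the warped masks, threshold at 0.5 and mesh. If you only need cap shapes, averaging signed distance maps of rigidly aligned masks is simpler, though it blurs the ears.

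Finally, mark nasion, inion and both preauricular points, recording your ear definition, and compute the 10-20 positions along the surface with Mesh2EEG or brain1020 in Brain2Mesh. Check that positions shift smoothly between weeks and that circumference rises from roughly 29 to 37 cm.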